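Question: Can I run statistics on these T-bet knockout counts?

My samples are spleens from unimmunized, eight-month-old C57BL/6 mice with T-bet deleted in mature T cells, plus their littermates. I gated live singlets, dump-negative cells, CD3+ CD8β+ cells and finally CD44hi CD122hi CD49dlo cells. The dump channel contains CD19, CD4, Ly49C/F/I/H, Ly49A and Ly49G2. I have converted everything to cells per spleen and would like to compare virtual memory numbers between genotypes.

Best answer: A quick count can understate the knockout's effect when Ly49+ regulatory CD8 cells share the gate, because they apparently persist without T-bet. Your dump channel already removes Ly49+ cells, so that problem does not apply. Compare your counts as planned, treating each mouse as one observation and applying no further correction.

List the dump antibodies when you report the result. Evidence on those regulatory cells varies between labs, so check how others gated before comparing their effect sizes with yours.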